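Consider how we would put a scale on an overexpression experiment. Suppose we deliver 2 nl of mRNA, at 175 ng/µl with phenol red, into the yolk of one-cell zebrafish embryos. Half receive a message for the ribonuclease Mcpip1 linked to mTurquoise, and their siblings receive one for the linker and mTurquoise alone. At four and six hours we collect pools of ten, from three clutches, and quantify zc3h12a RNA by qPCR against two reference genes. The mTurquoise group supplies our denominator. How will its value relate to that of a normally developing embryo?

The denominator differs from an untouched embryo in having received a puncture, phenol red and 350 pg of foreign mRNA. Any effect of these would cancel between the injected groups but remain in a comparison with normal development.

Injection stress deserves consideration because zc3h12a responds to inflammatory signals. However, 2 nl is roughly 1% of the egg's volume, the puncture seals quickly, and the dose is routine. The wound also precedes the main onset of zygotic transcription by nearly three hours, and no leukocytes yet exist. Appreciable induction would need a lasting response to a brief, well-tolerated insult, which is unlikely.

Injection could also delay development while maternal transcripts are being cleared. For a transcript halving every hour, a ten-minute lag would raise the value by roughly 12%, which is small beside the expected overexpression. Matching stages at collection limits this further.

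The control message contains no zc3h12a sequence to amplify, and mTurquoise has no expected action on that gene. Its group should therefore give approximately the normal endogenous level at each time, making it a sound denominator for the same clutch and time point.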